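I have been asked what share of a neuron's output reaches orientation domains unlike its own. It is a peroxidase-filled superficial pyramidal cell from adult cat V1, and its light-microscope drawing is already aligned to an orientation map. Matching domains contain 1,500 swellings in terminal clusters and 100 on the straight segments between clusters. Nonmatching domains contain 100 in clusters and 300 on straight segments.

Raw counts suggest 20%, but the nonmatching tally comes mostly from straight segments. Only about half of those swellings form synapses, while the others contain mitochondria without vesicles. I should weight them by 0.55 and cluster swellings by 1 before taking the share.

Nonmatching domains then receive 100 + 165 = 265 synapses, and matching domains receive 1,500 + 55 = 1,555. I will report about 15%. The factor is thinly supported, so I will also try 0.4 and 0.7, and request a serial electron microscopy check if the conclusion depends on it.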